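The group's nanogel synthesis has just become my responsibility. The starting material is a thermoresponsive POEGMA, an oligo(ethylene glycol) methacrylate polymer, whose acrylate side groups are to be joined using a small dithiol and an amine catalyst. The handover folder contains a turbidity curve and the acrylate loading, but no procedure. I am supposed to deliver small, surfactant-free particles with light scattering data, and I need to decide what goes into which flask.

Water alone is tempting, but the chains may collapse without taking the reagents along, leaving aggregates of the right size that fall apart when cold. My first flask therefore gets everything in tetrahydrofuran: polymer at 0.5 mg/mL, half a mole of dithiol per mole of acrylate, and catalytic triethylamine. The second, vented in the fume hood, gets triple that volume of deionized water at 70 °C. I'll immediately drip the first into the second, stirring vigorously, and heat for two hours. The precedent is narrow, so only particles that persist below the cloud point will count.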